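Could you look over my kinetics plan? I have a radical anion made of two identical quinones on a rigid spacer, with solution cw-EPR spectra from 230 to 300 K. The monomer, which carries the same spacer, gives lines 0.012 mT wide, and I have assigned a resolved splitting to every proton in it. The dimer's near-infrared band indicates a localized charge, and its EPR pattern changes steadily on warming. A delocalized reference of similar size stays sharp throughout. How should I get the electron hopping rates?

Go ahead with an ordinary two-site exchange simulation, using the monomer's measured couplings and line widths.

That approach goes wrong when a monomer's lines conceal unresolved proton couplings. Hopping averages those couplings and narrows their contribution by up to √2, so treating them as fixed broadening can spoil the fit or inflate the rate. They must then be measured by ENDOR and exchanged explicitly. You have already resolved and assigned every proton, so your line width contains no such contribution, and ENDOR is unnecessary.

First, fit the monomer's couplings and width at each temperature. Next, give both sites of the dimer that full set of couplings, letting each nucleus couple only while the electron occupies its site. Hold the couplings and widths fixed, and vary only the hopping rate, k. Take the uncertainty from the rates on either side that raise the root-mean-square deviation by 5%.

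Your reference shows no tumbling broadening, so you can use the whole temperature range in an Eyring plot of ln(k/T) against 1/T.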